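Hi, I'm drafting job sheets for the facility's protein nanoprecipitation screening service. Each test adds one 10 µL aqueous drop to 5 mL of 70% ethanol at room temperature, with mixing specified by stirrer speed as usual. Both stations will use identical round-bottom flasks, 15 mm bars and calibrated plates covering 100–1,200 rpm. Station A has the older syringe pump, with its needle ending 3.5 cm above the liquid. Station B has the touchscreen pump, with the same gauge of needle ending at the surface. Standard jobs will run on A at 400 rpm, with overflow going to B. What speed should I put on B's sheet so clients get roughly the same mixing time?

We have matching flasks, bars and liquid volumes on calibrated plates, so 400 rpm gives the same bulk flow at both stations. The pumps' age and interface should not matter if both deliver 10 µL slowly, and that addition is only 0.2% of the bath, so the final solvent composition matches too.

That leaves needle height, which also sets how the drop enters. Falling 3.5 cm gives a speed of √(2gh), about 0.8 m/s. For comparison, the tip of a 15 mm bar at 400 rpm moves at about 0.3 m/s. Our drop is about 2.7 mm across, giving an impact Weber number of a few tens, enough to crater the surface and drive the drop into the bath, often as a vortex ring. At A, it is therefore stretched and partly mixed within milliseconds to tens of milliseconds, while one turn of the bar takes 150 milliseconds.

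At B we get none of that impact. The liquid meets the ethanol as it emerges, and is dispersed by surface tension effects, sinking and stirring. It may never form a whole drop, so the pump's delivery time enters the mixing time, and protein can precipitate at the wetted tip. Because particles begin forming during this first contact, the difference could well appear in clients' size distributions.

Could we compensate by stirring faster? Matching tip speed to impact speed gives roughly 1,050 rpm, but swirling the whole bath does not reproduce a local impact. It would also deepen the vortex, shifting the surface relative to the needle and possibly drawing in air. We have no sound conversion between the two arrangements.

So we should raise B's needle to 3.5 cm above the liquid, over the same landing point as A's, and then write 400 rpm, with that height on both sheets. With the needle left at the surface, any speed we quoted would risk giving overflow clients different mixing.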